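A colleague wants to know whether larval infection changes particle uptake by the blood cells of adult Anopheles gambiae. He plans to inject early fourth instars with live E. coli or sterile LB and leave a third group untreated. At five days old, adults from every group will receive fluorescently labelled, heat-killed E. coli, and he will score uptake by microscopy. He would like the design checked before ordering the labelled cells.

The design is sound. Heat-killed E. coli causes trouble when it stands in for the larval infection. Used that way in Anopheles gambiae, it scarcely affects bacterial loads after an adult challenge, although live E. coli brings them down by roughly 60–80%. A negative result can then be mistaken for evidence that larval infection does nothing.

His larvae receive live bacteria. The dead cells enter only in adulthood, as visible objects for the blood cells to engulf, so the larval stimulus is intact. He can proceed in the ordinary way.

1. Allocate larvae from one cohort to the three groups. Inject the infection group in the mesothorax with 69 nL of laboratory E. coli in LB, about 34,000 colony-forming units, and the broth group with an equal volume of sterile LB.
2. Raise all groups alike, tracking emergence so that adult ages match.
3. On day five of adulthood, inject the same amount of labelled cells into each thorax, drawing on one batch throughout.
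4. Allow every mosquito the same time for uptake, and prepare and image the blood cells under identical settings.
5. With the samples coded, score the proportion of cells containing particles and the amount taken up per cell.
6. Within each sex, compare the infection group with the broth and untreated groups. The broth comparison separates the contribution of bacteria from that of the injection.

Because the live larval inoculum can persist into adults, greater uptake would indicate immune activation across life stages and would not by itself establish memory. Nothing calls for changing the readout, and he should order the labelled cells.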